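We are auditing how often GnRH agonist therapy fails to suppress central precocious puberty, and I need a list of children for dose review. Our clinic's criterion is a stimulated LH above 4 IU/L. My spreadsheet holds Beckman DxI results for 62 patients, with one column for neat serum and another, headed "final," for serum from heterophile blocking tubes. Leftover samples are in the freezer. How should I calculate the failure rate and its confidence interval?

Your "final" column combines blocking tubes with Beckman LH, a pairing that can make a suppressed child look unsuppressed. Most values hardly shift, but some climb spuriously by 2- to 40-fold, so no single correction factor works. How often is uncertain, so calculate blocked/neat for every child.

Retest both preparations on Roche wherever the change exceeds 2.8 times the assay's coefficient of variation or either value exceeds 4 IU/L. Discard Beckman-only rises. Then calculate your rate and Wilson interval from neat results, resolving platform disagreements before anyone's dose changes.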